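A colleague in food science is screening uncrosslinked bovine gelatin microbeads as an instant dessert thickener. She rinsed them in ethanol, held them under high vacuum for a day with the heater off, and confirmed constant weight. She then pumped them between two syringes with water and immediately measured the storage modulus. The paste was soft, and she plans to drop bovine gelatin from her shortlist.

Rejection is premature. Even unheated, high vacuum can slow water uptake, so the pumping may have ended before the beads were hydrated enough to bond. That behaviour is known for porcine gelatin and needs checking in bovine material. She should mix three portions immediately and three after 60 minutes in water, matching cycles, trapped air and bead size. If soaking firms the paste, hydration was limiting. For an instant product, she should then retest fresh beads dried for 24 hours at atmospheric pressure, 25 °C and about 25% relative humidity, with no vacuum afterwards.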